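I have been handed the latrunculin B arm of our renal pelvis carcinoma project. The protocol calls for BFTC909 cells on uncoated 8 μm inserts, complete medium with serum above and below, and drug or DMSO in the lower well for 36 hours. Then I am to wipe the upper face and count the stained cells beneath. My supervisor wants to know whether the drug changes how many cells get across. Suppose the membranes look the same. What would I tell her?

I could only tell her that equal numbers were still attached at 36 hours. With this much time and serum on top, BFTC909 cells pass through and drop off. Latrunculin B below increases the number lying on the well floor, and the membrane count can stay put while that happens. So the plate I would normally throw away holds part of her answer.

When I move the inserts to fixative, I need to set that plate aside and glance into the wells. Then I will take off the medium, fix with 70% ethanol, give two PBS washes and score eight random fields at 100×. Floating cells will not be included.

Disrupted actin loosens a cell's grip, but I should not claim that mechanism from a fuller floor alone, because changes in crossing, survival or growth could contribute too.

I will schedule three independent experiments and give her floor and underside counts for DMSO and drug. If only the floor rises, I will report that the drug increases the number of cells in the lower well.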